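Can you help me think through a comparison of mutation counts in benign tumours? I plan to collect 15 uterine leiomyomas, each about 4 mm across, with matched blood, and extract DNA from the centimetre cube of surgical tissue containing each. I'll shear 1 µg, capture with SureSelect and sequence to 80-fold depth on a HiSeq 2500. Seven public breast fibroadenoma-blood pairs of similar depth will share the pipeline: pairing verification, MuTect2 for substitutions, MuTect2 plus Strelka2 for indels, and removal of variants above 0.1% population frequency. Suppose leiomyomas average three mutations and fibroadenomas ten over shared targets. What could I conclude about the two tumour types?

You couldn't conclude that leiomyomas carry fewer mutations, because your sampling would hide most of theirs.

A 4 mm sphere occupies about 34 cubic millimetres, roughly 3% of a centimetre cube. Assuming similar cell density, nearly all the DNA will come from surrounding myometrium. A clonal heterozygous mutation would then appear in roughly 1.7% of reads, or one or two at 80-fold depth, which is too few for MuTect2 to call reliably. Fibroadenomas are usually sampled from within a larger lump, so they are unlikely to be diluted nearly as much. That imbalance pushes in exactly the direction you describe and could explain the whole gap. Your three calls might largely be artefacts or lucky detections, and a shared pipeline cannot recover reads that aren't there.

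Dissect out each nodule, or microdissect sections, and confirm tumour content histologically before extraction. A nodule that size should still yield your microgram. Then check allele fractions in both sets, using MED12 mutations where present, and compare counts at matched detection sensitivity.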